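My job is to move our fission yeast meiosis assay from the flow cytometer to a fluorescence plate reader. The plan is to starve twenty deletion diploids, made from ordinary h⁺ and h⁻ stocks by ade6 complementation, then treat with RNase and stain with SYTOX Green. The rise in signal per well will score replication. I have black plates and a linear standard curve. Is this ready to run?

Each well yields one number from cells that were chosen for diploidy, with no test of their ability to respond. A total cannot separate fewer responders from a weaker response, so any uncontrolled mixture turns into an apparent phenotype.

These diploids include cells expressing a single mating type, probably owing to mat1 switching, and those should stay at 2C. I suspect that wells rich in them would become false replication hits, and this instrument offers no gating. Flow profiles and microscopy of a few wells should show whether low signals track such mixtures.

The strains need changing first. I'll put each deletion into mat1-P and mat1-M parents that both have the switching-blocking H1Δ17 mutation, with a different antibiotic marker linked to each allele. I'll select on both drugs and use fresh colonies. Before screening, I'll confirm that the reader separates mei3Δ, which arrests at 2C, from mei4Δ, which replicates.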